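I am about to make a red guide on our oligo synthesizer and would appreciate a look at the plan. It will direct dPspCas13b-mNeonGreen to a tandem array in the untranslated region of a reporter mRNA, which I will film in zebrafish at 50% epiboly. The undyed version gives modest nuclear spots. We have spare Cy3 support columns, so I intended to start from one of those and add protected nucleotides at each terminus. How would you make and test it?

Leave the Cy3 columns on the shelf. They place the dye at the 3′ end, which in a PspCas13b guide is the direct repeat. A dye there can wipe out labeling that the plain guide achieves, probably by disturbing folding or recognition. That explanation is unproven, and the warning rests on little evidence, but the spacer end gives you better contrast anyway.

Start from an ordinary support and build 5′-Cy3-spacer-repeat-3′-OH, with no modified nucleotides in the repeat. Couple Cy3 as the last phosphoramidite and deprotect mildly, or react Cy3 NHS ester with a 5′ amino linker. You may add 2′-O-methyl phosphorothioate at the first three spacer positions, although Cy3 helps by itself. Purify by HPLC.

Combine 8.4 µM guide with 5.6 µM protein, include reporter plasmid at 50 ng/µL, and inject roughly 1 nL into one-cell embryos. Give siblings the undyed guide or a non-targeting one. Judge success from green nuclear puncta, excluding large nucleolar aggregates, and verify them with single-molecule FISH. Red fluorescence only tells you that the guide was delivered.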